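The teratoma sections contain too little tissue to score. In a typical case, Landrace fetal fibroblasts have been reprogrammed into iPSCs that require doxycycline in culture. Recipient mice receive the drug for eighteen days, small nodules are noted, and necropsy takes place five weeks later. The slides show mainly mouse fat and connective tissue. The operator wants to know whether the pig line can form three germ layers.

Stopping induction early to allow lengthy differentiation can shrink grafts that still depend on their transgenes, making this negative inconclusive.

Repeat with 2 mg/mL doxycycline water until nodules measure almost 10 mm, allowing roughly seven weeks and respecting humane endpoints. Then stop dosing and excise after one week, when markers of every germ layer can already be present. Measure daily, and excise sooner at 5 mm or half the initial width.

The evidence behind this timing is slight, so use those readings to verify it for your line.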